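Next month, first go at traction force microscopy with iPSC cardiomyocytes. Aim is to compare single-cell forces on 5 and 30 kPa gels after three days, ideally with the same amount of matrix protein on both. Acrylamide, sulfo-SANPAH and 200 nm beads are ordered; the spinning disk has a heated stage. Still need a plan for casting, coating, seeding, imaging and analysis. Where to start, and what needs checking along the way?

Start with cell-free gels. Cast them about 70 µm thick on aminosilane/glutaraldehyde-treated glass, with beads mixed in. Try acrylamide/bis at 5%/0.15% and 10%/0.3%, then adjust after measuring stiffness by indentation.

Activate fresh sulfo-SANPAH (0.5 mg/mL) under 365 nm UV, rinse, and couple fibronectin at 50 µg/mL overnight. Compare coatings by immunofluorescence and adjust concentrations until they match.

Seed around 5,000 cells/cm², with ROCK inhibitor for the first day. On day three, record isolated cells at 37°C with CO₂ or HEPES, at 50 frames per second or more, ideally paced at 1 Hz.

Use PIV and Fourier traction cytometry in Fiji, referencing relaxed frames for beat forces, or detached cells for total force. Pilot 30 kPa first, because displacements may approach the noise; if so, drop to 15 kPa.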